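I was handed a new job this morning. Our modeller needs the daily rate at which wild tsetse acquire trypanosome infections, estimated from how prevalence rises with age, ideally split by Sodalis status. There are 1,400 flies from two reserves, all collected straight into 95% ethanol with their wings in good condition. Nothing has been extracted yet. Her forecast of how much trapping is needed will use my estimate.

The usual approach would be to extract whole flies and fit the age curve, but that would count parasites that were only eaten. Trypanosome DNA reportedly survives up to eight days in an abdomen, compared with 24 hours in a head.

How much would that matter? The background is roughly the proportion of infected meals times days detectable, divided by days between meals. Guessing 4% and a three-day cycle, I get up to 11% with abdomens and a little over 1% without. A curve forced through zero would read that background as rapid acquisition in young flies. I need to use heads.

Would I lose any targets? I think of T. brucei as living in the midgut and glands, but the head with proboscis includes foregut and salivary ducts. It can be positive in several percent of flies, well above the usual gland dissection rate. T. vivax, T. congolense and Sodalis show up there as well, so one extract will do.

My plan is as follows:

1. I will record sex and species, and estimate age from wing fray.
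2. I will sever each head, proboscis attached, with an unused blade and keep the body in another tube.
3. I will freeze it in liquid nitrogen, crush it and recover about 60 µL from a column.
4. I will run ITS1 and Sodalis haemolysin PCRs, test negatives for tsetse DNA and sequence examples of each product. Apparent Sodalis absence gets a qPCR check.
5. I will fit prevalence = 1 − exp(−λ × age) for each trypanosome as a first approximation, keeping reserves and fly species apart and allowing for sex when comparing Sodalis groups.

I must label λ as the rate of becoming head-positive. Very recent meals still contribute, midgut-only infections do not, and positive flies may not transmit. The clearance figures are only preliminary, so I will also run some matching abdomens, remembering that immature infections can explain mismatches.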